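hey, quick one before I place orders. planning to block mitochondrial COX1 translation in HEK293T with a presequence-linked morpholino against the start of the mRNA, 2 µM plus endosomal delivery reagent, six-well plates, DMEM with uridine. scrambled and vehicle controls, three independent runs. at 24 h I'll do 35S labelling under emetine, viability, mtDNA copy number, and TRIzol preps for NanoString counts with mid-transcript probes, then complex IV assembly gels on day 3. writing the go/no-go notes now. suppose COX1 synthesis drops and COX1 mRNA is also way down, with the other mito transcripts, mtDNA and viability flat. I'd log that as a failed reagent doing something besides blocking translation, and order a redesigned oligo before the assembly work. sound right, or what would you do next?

Let's start with why we expect a morpholino to leave its target mRNA intact. That expectation comes from cytosolic messages, where the oligo blocks initiation without recruiting RNase H, and the cap and poly(A)-binding proteins usually keep protecting the idle transcript. Mitochondrial COX1 mRNA has no cap and almost no leader, and its lifetime depends on bound proteins such as LRPPRC and on matrix nucleases. If we keep it off the ribosome, we could plausibly expose it to decay, though labs differ on whether inhibiting translation lowers this mRNA, raises it or leaves it unchanged. An oligo that cannot trigger cleavage directly might therefore deplete its target precisely because it works.

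Could the low counts be an assay artefact? Morpholino carried through extraction might compete with an overlapping probe, but our probes sit mid-transcript, well away from the oligo. Could the presequence or delivery reagent be damaging mitochondria? We would then expect broader changes, whereas the other transcripts, mtDNA and viability are flat. A general transcription defect fits poorly too, since COX1 shares a polycistronic precursor with those unchanged heavy-strand messages. The other bands in the 35S lanes will tell us whether translation is otherwise healthy.

What remains open is the order of events. Blocked translation could cause decay, or binding could disturb processing or stability first, and one measurement at 24 hours cannot separate these. Either route selectively deprives complex IV of new COX1, which is what the assembly experiment needs. A redesigned oligo could easily behave the same way.

I would hold off on the redesign and run the day 3 assembly gels, logging the result as selective loss of COX1 synthesis with mRNA depletion, consistent with on-target action. If we want to claim that the translation block comes first, we should add one early time course comparing labelling with mRNA counts over roughly two to eight hours. I am fairly confident that the proposed no-go rule risks discarding a working reagent, though less sure of how the message is lost.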